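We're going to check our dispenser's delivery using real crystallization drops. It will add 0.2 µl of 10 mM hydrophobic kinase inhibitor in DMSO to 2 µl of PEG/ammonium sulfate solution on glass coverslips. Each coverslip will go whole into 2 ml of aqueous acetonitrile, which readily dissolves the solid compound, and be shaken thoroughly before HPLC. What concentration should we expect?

Diluting a solvent with salt solution can leave its cargo insoluble, and your drops may well turn cloudy. In a crystallization trial, that can prevent growth and justify replacing DMSO with a Cremophor-based vehicle. It matters there because the outcome depends on the compound's state inside the drop.

You, however, will extract the entire coverslip into a liquid that dissolves the solid. Precipitated and dissolved inhibitor will be counted alike, so the total is unchanged.

An accurate dispenser delivers 2 nmol, which gives about 1 µM in the extract. Use the DMSO stock as planned, and compare the peaks with your usual standards.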